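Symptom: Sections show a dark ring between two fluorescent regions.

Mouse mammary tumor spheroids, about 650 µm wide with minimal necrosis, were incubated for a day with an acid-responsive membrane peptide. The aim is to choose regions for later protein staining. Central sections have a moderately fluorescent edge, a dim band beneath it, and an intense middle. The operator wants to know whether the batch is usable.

Likely cause: This is the expected pattern after 24 hours with 2 µM pH-low insertion peptide (pHLIP) variant 3. Judging by penetration alone, you would expect a dim middle and might discard a good batch. However, peptide that inserts under acidic conditions is probably retained, so the core eventually far outshines the edge. The outer 50 µm mainly reflects adsorption. The band at roughly 50-100 µm has less adsorption and too little acidity for much insertion.

Action: Keep the batch and confirm specificity. Treat parallel spheroids identically with non-inserting K-pHLIP. Wash, fix in 4% paraformaldehyde, and cut 5 µm equatorial cryosections. Plot background-subtracted intensity against depth in 20 µm bins. Choose as acidic the region beyond the dim band where pHLIP climbs and the control does not. Exclude the rim, which both peptides should label.

Limits: This profile is established in only one colorectal line, so find the boundaries afresh in mammary spheroids. Necrosis can interfere with labeling, and converting brightness to pH requires independent calibration.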